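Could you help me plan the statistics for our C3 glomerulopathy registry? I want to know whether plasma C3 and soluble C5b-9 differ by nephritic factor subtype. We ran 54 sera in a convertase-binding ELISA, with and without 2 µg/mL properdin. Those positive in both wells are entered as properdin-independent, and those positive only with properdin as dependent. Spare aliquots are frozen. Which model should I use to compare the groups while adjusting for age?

Rebuild the groups before modelling. Your independent group may include properdin-inhibited antibodies, which stabilize the convertase in serum only when properdin is blocked, yet often stay ELISA-positive at 2 µg/mL. Their carriers' complement levels may resemble those of antibody-negative patients, distorting your comparison.

Mix each serum equally with normal serum. Assemble convertases on rabbit erythrocytes under C5 blockade, with and without Salp20 at 6.25 µg/mL of undiluted serum, then develop lysis separately. Score once control lysis reaches background, around 30 and 40 minutes without inhibitor and 50 and 60 with it. Divide mean lysis by that of matching pooled normal serum, and set each cutoff at the healthy donors' mean ratio plus three standard deviations.

Activity in both conditions means independent, only with properdin means dependent, and only under properdin blockade means inhibited. Confirm with purified immunoglobulin, and support the labels by titrating properdin in your ELISA against functionally typed references.

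Then regress each marker on subtype and age. Treat the analysis as exploratory, because the inhibited type's clinical relevance is unknown.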